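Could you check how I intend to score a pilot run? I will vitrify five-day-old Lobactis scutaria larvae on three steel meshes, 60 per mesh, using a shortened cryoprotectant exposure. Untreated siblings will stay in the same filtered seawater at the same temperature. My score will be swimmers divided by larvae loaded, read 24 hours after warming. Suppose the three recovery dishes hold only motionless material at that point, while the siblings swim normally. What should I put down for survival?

A survival score of this kind comes from two counts, the larvae placed on the mesh and the bodies swimming a day after warming. Dividing the second by the first assumes that each swimmer comes from a different larva.

That assumption needs care when mesh-vitrified Lobactis larvae do recover. They look and swim normally, yet typically have only about a third to a half of the volume of untreated larvae. The likely explanation is that they crack into pieces that go on swimming, so one larva may contribute more than once. In such a run, you would measure volumes against controls and report swimmers recovered per larva loaded.

In the outcome you describe, nothing swims. There is nothing to count twice, and your usual calculation gives the right answer. I would proceed as follows.

1. Write down the number loaded on each mesh before cooling, so that every dish has its own denominator.

2. At 24 hours after warming, search each dish completely for normally shaped bodies that swim directionally. Stationary, spinning and irregular pieces do not qualify.

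3. Examine the untreated siblings in the same session. Their normal swimming shows that the batch and the holding conditions can support swimming larvae, which points to the cryopreservation procedure as a whole as the source of the loss.

4. Divide swimmers by larvae loaded. Each mesh gives 0 out of 60, and the run gives 0 out of 180.

5. Record the exposure time, the warming conditions and the state of the controls with the result, so that it is clear which protocol failed.

You have no swimmers whose volume needs measuring, and vitrifying larvae singly to look for splitting would add nothing to this reading. Report zero swimming survival at 24 hours, and revise the protocol before banking larvae with it.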